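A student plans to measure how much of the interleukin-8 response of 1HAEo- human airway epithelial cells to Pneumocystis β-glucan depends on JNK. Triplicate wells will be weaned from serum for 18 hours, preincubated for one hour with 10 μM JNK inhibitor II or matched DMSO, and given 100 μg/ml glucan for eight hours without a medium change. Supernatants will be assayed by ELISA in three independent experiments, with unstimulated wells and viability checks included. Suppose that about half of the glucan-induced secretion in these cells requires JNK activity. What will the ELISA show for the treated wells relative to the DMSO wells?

The inhibitor-treated wells should contain clearly less interleukin-8 than the DMSO wells. After subtracting the unstimulated baseline, expect roughly half of the control response, or somewhat more if inhibition is incomplete. Secretion will stay above baseline because the JNK-independent part of the response continues.

JNK inhibitor II is SP600125, a cell-permeable, reversible inhibitor that competes with ATP. Competition from cellular ATP makes it weaker in cells than against purified enzyme, so one might ask whether it will block JNK well enough. However, 10 μM is a usual working concentration, an hour allows it to enter the cells, and it stays in the medium throughout stimulation. Residual JNK activity could make the fall a little smaller, but is unlikely to hide it.

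Less JNK activity means less c-Jun/AP-1 activation and therefore less interleukin-8 production over the eight hours. Matched DMSO accounts for solvent effects, the viability checks distinguish inhibition from cell loss, and three independent experiments should ordinarily resolve a decrease of this size.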